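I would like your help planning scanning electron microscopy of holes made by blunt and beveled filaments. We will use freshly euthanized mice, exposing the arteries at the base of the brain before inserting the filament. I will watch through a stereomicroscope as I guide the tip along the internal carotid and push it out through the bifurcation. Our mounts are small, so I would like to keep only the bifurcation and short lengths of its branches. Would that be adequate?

Yes, that piece will contain the puncture. Sampling only the bifurcation becomes unreliable when the filament is advanced out of sight, because it can leave through the proximal intracranial carotid or the proximal anterior cerebral artery without the operator knowing. You will watch the tip pass through the bifurcation in every specimen, so there is no unknown site to search for.

Photograph the tip as it emerges and note which face of the vessel it crosses. Withdraw it the same way each time, since removal could alter the edges you want to compare. Fix the tissue, then cut out the bifurcation with enough of each branch to hold without touching the hole. Dehydrate, dry and coat both groups identically, because preparation shrinks tissue and could otherwise create a difference between them. Mount each piece with the punctured face upward, and match the opening to your photograph at low magnification before imaging its margins.

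Keep your small mounts and collect the bifurcation as planned.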